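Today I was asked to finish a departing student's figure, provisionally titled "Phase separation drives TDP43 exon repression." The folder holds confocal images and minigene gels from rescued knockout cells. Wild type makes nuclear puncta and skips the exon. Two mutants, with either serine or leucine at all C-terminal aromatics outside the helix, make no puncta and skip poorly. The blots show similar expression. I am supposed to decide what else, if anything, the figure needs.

The agreement between serine and leucine looks persuasive, but both constructs lack the same residues. In particular, both have lost the pair of tryptophans flanking the helix. TDP43 without that pair still condenses but skips exons poorly, so these gels could look this way even if puncta were irrelevant. Preserving the helix did not control for that.

I need two more lanes. One gets a protein with only the two tryptophans replaced, where I expect puncta and impaired skipping. The other gets phenylalanine-to-serine changes throughout the disordered C-terminal segments and nothing else, where I expect diffuse protein and nearly normal skipping. I will leave the tyrosine alone, since its individual contribution is not established and I do not need to remove it.

Images must be compared at equal nuclear intensity, and purified full-length protein should confirm the solubility, both with and without RNA. I also want endogenous exons from stable lines, because the minigene may exaggerate defects.

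If the phenylalanine mutant rescues without condensing, the title has to change. The two broader failures would not outweigh it.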